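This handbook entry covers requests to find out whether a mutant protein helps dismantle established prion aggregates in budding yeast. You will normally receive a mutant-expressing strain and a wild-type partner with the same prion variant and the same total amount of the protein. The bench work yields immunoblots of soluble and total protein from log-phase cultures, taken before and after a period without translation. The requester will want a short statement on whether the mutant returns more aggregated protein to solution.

1. Judge the mutant against wild type using R = soluble after / soluble before. Aggregates still consume monomer when translation has stopped, so wild-type R falls below 1 in weak variants. Demanding a rise would miss a mutant that cancels this fall.
2. Pilot each variant, starting at about 100 minutes, because readily fragmented variants may show no decline.
3. Sample at least five cultures per strain, then divide each between cycloheximide and cycloheximide with 3 mM guanidine hydrochloride. Guanidine inhibits Hsp104, and the wild-type pair reveals its general effect.
4. Quantify monomer entering the gel after treatment in 2% SDS at 53°C, with boiled samples for totals. Shrinking aggregates can contaminate centrifugation supernatants.
5. Score a positive only when the mutant's R significantly exceeds wild type's and guanidine significantly lowers it. The returning decline argues against protein that simply cannot join aggregates.
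6. Verify the treatments on semi-denaturing agarose gels. Polymers should shrink with cycloheximide and be larger with guanidine included.
7. Describe release as inferred, because this procedure establishes neither its rate nor net clearance.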